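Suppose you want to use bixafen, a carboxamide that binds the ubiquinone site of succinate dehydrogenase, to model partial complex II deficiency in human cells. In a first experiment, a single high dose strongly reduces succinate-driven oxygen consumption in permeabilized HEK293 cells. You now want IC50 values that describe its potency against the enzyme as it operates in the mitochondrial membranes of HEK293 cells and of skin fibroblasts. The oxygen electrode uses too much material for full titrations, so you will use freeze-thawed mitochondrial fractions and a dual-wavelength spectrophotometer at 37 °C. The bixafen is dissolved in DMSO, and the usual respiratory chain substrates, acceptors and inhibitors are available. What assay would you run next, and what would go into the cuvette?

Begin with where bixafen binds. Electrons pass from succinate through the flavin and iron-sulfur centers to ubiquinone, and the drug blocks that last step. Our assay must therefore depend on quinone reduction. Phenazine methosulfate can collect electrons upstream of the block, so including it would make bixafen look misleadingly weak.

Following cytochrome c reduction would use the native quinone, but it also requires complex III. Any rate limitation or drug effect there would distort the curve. Would bypassing complex III distort it more? The usual bypass uses DCPIP with tens of micromolar decylubiquinone, which far exceeds the membranes' own quinone and enters the very pocket that bixafen occupies. Competition should push the IC50 upward by an amount I cannot predict. Holding the analogue constant would make that bias reproducible, but you want potency against the enzyme with its natural substrate. A contribution from complex III can at least be tested separately.

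I would therefore run succinate:cytochrome c reductase with no added quinone. The cuvette gets 20 mM phosphate at pH 7.4, 0.1 mM EDTA, 10 mM succinate, 3 µM rotenone, 0.3 mM cyanide, the mitochondrial fraction and bixafen in a constant 0.5% DMSO. Warm for ten minutes at 37 °C to activate the enzyme, start with 50 µM oxidized cytochrome c, and fit malonate-sensitive rates at 550 minus 540 nm against dose.

Take two precautions. Load both cell types to similar uninhibited activity, and repeat the titration with 20 mM glycerol-3-phosphate replacing succinate. That route shares the native quinone and complex III, so a much higher IC50 there assigns the effect to complex II. I am fairly confident this gives the potency you need.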